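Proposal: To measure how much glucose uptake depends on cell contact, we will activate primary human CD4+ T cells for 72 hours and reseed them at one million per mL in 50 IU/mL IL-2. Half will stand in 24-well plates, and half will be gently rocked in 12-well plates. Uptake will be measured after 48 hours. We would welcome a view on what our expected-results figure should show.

Review: Your means of separating the cells acts on their whole environment for two days. Such an intervention can shift their general condition, and every readout tied to that condition then moves with it. Glucose uptake rises strongly with T cell activation. I would therefore expect lower uptake in the rocked arm, but calling the entire gap contact dependence could exaggerate the direct role of contact.

Gentle agitation can lower surface CD25 and ICAM-1 on these cells, despite prior activation and added IL-2. Clusters may provide local signals that the medium doesn't, although this is untested. Results elsewhere are mixed, and the supporting evidence doesn't separate motion from well width. Nor does your design, since wider wells can reduce contact by themselves.

Draw both markers lower in the rocked arm, and label the gap schematic, as no general size is established. Then test that prediction in a pilot with identical plates, volumes and densities, where the decrease may be smaller. Stain at reseeding and at 48 hours, and verify that rocking reduces clustering while preserving viability. For each donor and marker, calculate log2(rocked intensity / static intensity), and use the mean and spread to choose donor numbers. If the markers fall, describe the uptake difference as reflecting agitation, contact and activation together.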